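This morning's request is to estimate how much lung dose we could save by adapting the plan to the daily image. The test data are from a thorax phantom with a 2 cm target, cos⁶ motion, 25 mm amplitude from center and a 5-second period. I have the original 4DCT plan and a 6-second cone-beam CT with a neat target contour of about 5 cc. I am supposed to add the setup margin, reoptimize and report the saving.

Any saving depends on that contour containing the whole path, so I will check it first. With d = 2 cm and A = 2.5 cm, the stationary volume πd³/6 is 4.2 cc, and motion adds πd²A/2 to make almost 20 cc. The supplied contour holds about a quarter of that.

It is also 1.2 times the stationary volume, just what I would expect after collapse. Fast scans of this target and waveform hold the full envelope to 10 mm amplitude, but by 15 mm they switch to showing little except exhale. The remaining positions receive too few projection angles. Replanning on this would appear to spare lung while underdosing the target at inhale, and a setup margin cannot cover the missing centimeters.

I will register on the phantom body, recontour at −600 HU with cleanup in a fixed lung window, and overlay the 4DCT maximum intensity projection. A 60-second scan should help, though its recovery is only established to 20 mm. I will calculate dose using the 4DCT envelope and credit no saving to the smaller contour.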